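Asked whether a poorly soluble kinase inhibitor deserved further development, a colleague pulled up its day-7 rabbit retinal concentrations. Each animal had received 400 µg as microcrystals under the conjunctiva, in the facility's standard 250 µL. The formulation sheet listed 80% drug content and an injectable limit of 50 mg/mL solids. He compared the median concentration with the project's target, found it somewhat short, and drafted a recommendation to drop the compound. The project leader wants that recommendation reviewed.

Retinal concentrations like these arise from a competition. As the crystals dissolve, some drug crosses the sclera while much is carried off by conjunctival blood and lymph. Spreading the crystals through a large bleb may favour that removal, and the same dose in a few microlitres can yield several times the retinal level. His recommendation treats the shortfall as a property of the compound when it could come from the injection. The decision should wait for the following work.

First, and most importantly, concentrate the dose. The volume floor is dose/(loading fraction × maximum injectable solids concentration), here 400/(0.8 × 50) = 10 µL. Analyse expelled samples to establish that settling and dead space allow consistent dosing.

Second, compare 10 µL with 250 µL, matching drug and excipient masses so that saline is the sole difference. Use a posterior site, as anterior sites serve the cornea, and note leakage.

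Third, size the groups cautiously. A 25-fold reduction might give 3 to 20 times the concentration, but that range rests on little evidence and cannot serve as a correction factor for his data. Use n ≈ 1 + 16(s/ln R)² for 80% power at two-sided 5% significance, taking s as the standard deviation of his natural-log concentrations. For a fold difference R of 3, an s of 0.8 would require ten rabbits per group.

Fourth, set the quantification limit below the levels expected at 250 µL, and count active metabolites. If the inhibitor binds melanin, use pigmented animals and dissect away the choroid and pigment epithelium, which could inflate the retinal result.

Fifth, measure residual depot drug early and late, since the clearance explanation remains a hypothesis. A gap present immediately suggests leakage or underdosing, while a widening gap suggests clearance.

Then judge the compound on the better preparation, allowing for lower levels in larger eyes. The outcome will not settle matters for solutions, early peaks, polymer-controlled release or other routes.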